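X-rays tuned to a lanthanide can count its ions inside clumps of peptide. Call them all bound, however, and the binding ratio can come out far too high, probably because clumps formed in excess metal salt also accumulate the salt itself.

Enzymologists face similar bookkeeping. Ultraviolet absorbance counts protein whether or not it works, and misfolded molecules probably explain why some batches of an identical enzyme seem sluggish. Each measurement lumps bystanders together with participants.

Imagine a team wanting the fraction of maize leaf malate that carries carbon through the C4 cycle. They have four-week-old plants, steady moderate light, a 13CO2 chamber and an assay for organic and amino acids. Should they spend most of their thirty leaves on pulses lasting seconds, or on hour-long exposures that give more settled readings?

A settled reading accumulates everything that responds, however slowly, so its steadiness cannot vouch for what it includes. The bystander here is probably malate outside photosynthesis that acquires label over minutes. Counted like the trapped salt or idle enzyme, it would make the cycle's pool look too large. The excess can be twofold or more, though laboratories' results are mixed and it may sometimes be small.

The short pulses are the better investment, because these contributors can be separated by speed. Aspartate shares malate's precursor and is nearly all photosynthetic, which makes it an internal clock. Quench replicates at 0, 5, 10, 15 and 20 s, and regress each sample's percentage of unlabelled malate on its percentage of unlabelled aspartate. The active percentage is 100 minus the intercept. Save a few leaves for the hour-long plateau, treat that as an upper bound, and see how far apart the estimates lie.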